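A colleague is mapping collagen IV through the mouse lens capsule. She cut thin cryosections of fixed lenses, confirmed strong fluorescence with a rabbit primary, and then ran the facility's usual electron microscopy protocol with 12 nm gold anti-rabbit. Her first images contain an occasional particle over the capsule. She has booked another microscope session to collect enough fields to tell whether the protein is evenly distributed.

She should relabel before collecting more images. The capsule is dense matrix, where gold secondaries can label sparsely despite strong fluorescence, probably because they penetrate poorly. On fresh sections, she should apply the rabbit primary, then unconjugated goat anti-rabbit IgG, then gold anti-goat IgG, washing after each. The middle antibody acts as a bridge that may reach hidden primaries and multiply the sites available to gold. Its benefit needs confirming in lens, so she should count particles alongside sections given her original protocol and sections given no primary.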